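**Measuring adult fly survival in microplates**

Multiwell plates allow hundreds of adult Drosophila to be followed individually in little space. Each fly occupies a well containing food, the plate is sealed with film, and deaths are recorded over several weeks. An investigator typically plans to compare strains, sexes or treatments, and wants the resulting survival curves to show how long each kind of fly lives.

A quick reading of such curves can label a strain short-lived when its housing is to blame. At 25°C and 60% humidity, Oregon-R and Canton-S males in 96-well plates survive four weeks less well if plates are changed weekly than if they are changed every 2–3 days. Using 48- or 24-well plates does not solve the problem. By contrast, w1118 males and females reach lifespans consistent with published values on weekly changes.

The extra deaths may stem from condensation or from spoiled or dried food, but neither has been demonstrated. The following procedure does not depend on the explanation.

1. **Load the plates.** One serviceable approach is to add 170 µL of food to each of the 96 wells and aspirate awake flies through a cross cut in the film.
2. **Provide fresh plates every 2–3 days.** This is the step that matters most, and it is worth the labor for sensitive males. Weekly changes are adequate for w1118, whose males also do well for ten days or more on yeast-sucrose food in 384-well plates.
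3. **Use one schedule throughout a comparison.** The most sensitive strain determines it.
4. **Test before lengthening the interval.** Tolerance in w1118 is no guarantee for other strains, wild-type females, or other foods, seals or chamber settings. Keep each intended strain and sex on both schedules for four weeks, with a minimum of two plates per schedule, and count deaths on the same days. Similarly high survival justifies weekly changes for assays of that duration. Poorer survival in the weekly plates means staying with the shorter interval.
5. **Include ordinary vials when measuring full lifespan.** It remains to be shown that frequently changed plates equal vials. If the plates fall short, use vials.

For any flies whose tolerance of a week is unknown, begin with changes every 2–3 days.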